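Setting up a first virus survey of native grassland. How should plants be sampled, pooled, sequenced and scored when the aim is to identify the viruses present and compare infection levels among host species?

I would use pooled sequencing to discover the viruses, then RT-PCR on individual plants to measure prevalence, because read counts do not tell you how many plants are infected.

Choose five to eight common species that occur together at three or more sites, and collect about 20 plants per species per site within a short window of active growth. Sample along transects regardless of symptoms, spacing plants to avoid repeating clones. Sixty plants gives a 95% chance of including a virus at 5% prevalence. Take young leaves, clean tools between plants, freeze duplicate portions on dry ice and keep vouchers.

Pool equal amounts from ten plants of one species and site, keeping part of each extract. Sequence rRNA-depleted total RNA at 20 to 30 million read pairs per pool, with unique dual indexes, extraction blanks and a known positive. Small RNA sequencing is an alternative for evidence of active infection, but can miss even heavily infected pools of wild grasses, because viral small RNA yield varies enormously among plants. Virion enrichment is cheaper for hundreds of samples but more biased.

Assemble, search by BLASTx and map reads back. Call candidates from several separate genome regions well above the blanks, treating counts below about 0.1% of the strongest library as unresolved, and remember that some viruses will belong to fungi or insects.

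Screen every pool by RT-PCR for the main viruses and any known locally, including pools negative by sequencing, since scoring those as zero could create false host differences. Sequence the products and test each plant in the RT-PCR-positive pools, then compare species with a binomial model that accounts for site. Pilot the extractions first, since tannin-rich forbs often need CTAB.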